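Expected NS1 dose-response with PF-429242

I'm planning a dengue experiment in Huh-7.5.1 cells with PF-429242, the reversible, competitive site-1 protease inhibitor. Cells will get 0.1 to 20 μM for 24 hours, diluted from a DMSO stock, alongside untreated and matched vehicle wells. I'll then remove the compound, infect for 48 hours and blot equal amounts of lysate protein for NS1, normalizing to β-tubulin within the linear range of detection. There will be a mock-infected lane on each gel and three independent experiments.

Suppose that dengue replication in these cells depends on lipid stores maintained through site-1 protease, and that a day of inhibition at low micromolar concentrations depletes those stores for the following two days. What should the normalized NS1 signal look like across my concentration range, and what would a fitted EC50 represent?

Let's draw the timeline: we have 24 hours with drug, a washout, then 48 hours of infection. Because PF-429242 is reversible, we might worry that site-1 protease recovers before the virus needs it. The enzyme probably does recover, but the virus depends on the lipid stores. For washout to erase the effect, those would have to refill early in infection, and our premise is that they stay depleted for both days. The effect therefore outlasts the drug.

Could toxicity mimic inhibition? At 20 μM we might slow growth, but equal protein loading and tubulin normalization largely correct for having fewer cells. We would need substantial cell injury at low micromolar doses to change the reading, which is unlikely after one day's exposure. A parallel viability measurement will cover the top doses, and the matched vehicle wells cover DMSO.

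So we should see normalized NS1 near the vehicle level at 0.1 μM, falling sigmoidally against log concentration through the low micromolar range, and approaching a low plateau toward 20 μM. That floor need not be zero, and the mock lanes should be blank. The fitted EC50, plausibly around one to a few micromolar as a rough estimate, is the concentration during the 24-hour pretreatment that gives half the maximal reduction in cell-associated NS1 at 48 hours after infection. It is a valid cellular potency for this schedule, combining uptake, lipid depletion and viral dependence on those lipids, so we should not equate it with the enzyme's Ki or with potency under continuous treatment.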